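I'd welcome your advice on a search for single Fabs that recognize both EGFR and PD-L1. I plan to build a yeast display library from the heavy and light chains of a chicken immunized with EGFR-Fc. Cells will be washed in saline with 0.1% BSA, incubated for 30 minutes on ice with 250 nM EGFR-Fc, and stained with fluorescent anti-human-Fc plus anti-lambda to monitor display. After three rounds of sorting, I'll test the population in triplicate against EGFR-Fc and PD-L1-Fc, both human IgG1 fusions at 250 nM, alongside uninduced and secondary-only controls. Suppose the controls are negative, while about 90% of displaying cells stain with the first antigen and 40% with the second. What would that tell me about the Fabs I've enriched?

I first ask what makes a yeast cell fluorescent here. The secondary reports any captured human Fc, whichever end of the fusion protein the Fab has grabbed. The two percentages imply that at least 30% of displaying cells bind both reagents, but those reagents share an entire IgG1 Fc.

Would Fc binders be common enough to explain that? Human Fc is foreign and strongly immunogenic to a chicken, and it was part of the immunogen. All three sorts then rewarded Fc binding just as they rewarded EGFR binding, and a dimeric antigen at 250 nM would retain even modest binders through avidity. By contrast, nothing in the immunization or sorting favoured PD-L1, which is structurally unrelated to EGFR. True dual binders should be rare, far below tens of percent.

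If there were no dual-specific Fabs at all, I would expect nearly all cells to stain with EGFR-Fc and a sizeable subset to stain with PD-L1-Fc. Uninduced cells would be negative because they display no Fab, and secondary-only cells would be negative because they have captured no Fc. That is exactly the supposed result. Generally sticky Fabs could contribute too, but they were less directly selected and are probably a smaller share.

My reading is that the 40% are mostly anti-Fc Fabs, while roughly the remaining 50% are likely EGFR-specific, so the result gives no evidence of dual recognition. I would stain with an unrelated human IgG1 Fc fusion, expecting a similar 40%, and with Fc-free PD-L1, expecting very little. I would then return to the original library or an early round and alternate sorts on Fc-free, biotinylated EGFR and PD-L1, depleting binders to Fc and the detection reagent. Any survivors need confirming as single clones against both Fc-free antigens. If none emerge, immunizing with both targets would improve the odds.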